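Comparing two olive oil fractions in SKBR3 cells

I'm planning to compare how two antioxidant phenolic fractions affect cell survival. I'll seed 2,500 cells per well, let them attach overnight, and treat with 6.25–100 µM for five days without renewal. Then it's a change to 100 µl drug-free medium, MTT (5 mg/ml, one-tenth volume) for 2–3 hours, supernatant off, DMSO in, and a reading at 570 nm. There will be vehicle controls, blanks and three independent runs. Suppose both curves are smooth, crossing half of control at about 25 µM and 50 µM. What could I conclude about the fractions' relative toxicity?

Following the phenolics first, I see that they could reduce MTT directly and make dead wells look alive. But they spend five days being taken up, metabolised or oxidised, and the medium is replaced before the dye arrives. A few microlitres left behind would give roughly 1–3 µM near the midpoints, against about 1 mM MTT. That is far too little to shift a curve twofold.

Next the dye enters cells, where treatment could alter reduction per cell. To erase the difference, one fraction would need a large, selective metabolic effect that persisted in fresh medium. After five days of growth, I expect differences in cell number to dominate.

Finally, aspiration removes detached cells, which are mostly dead, and perhaps a few formazan crystals. The rest dissolves in DMSO, with coloured phenolic products largely discarded already. I see no reason for those losses to favour one fraction substantially.

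I would conclude that the fraction crossing at 25 µM is roughly twice as potent at reducing viable SKBR3 cell mass over five days, on the basis of the concentrations added. That measure combines slower growth with killing, so it does not mean that half the cells died.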